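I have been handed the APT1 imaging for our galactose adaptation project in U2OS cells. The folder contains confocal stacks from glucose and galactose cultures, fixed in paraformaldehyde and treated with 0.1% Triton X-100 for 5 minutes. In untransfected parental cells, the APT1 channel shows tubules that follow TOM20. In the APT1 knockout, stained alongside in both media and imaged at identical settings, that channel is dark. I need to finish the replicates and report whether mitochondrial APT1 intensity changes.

A hasty verdict that Triton cannot reveal APT1 would throw away good images. That concern applies when the endogenous protein blots but will not stain, or when the staining persists after depletion. Its epitope is then probably masked, and I would swap Triton for 30 minutes in 5% SDS with Tris-EDTA at pH 9.0, followed by 5 minutes at 95°C, to uncover the mitochondrial signal. Experience with that treatment differs among labs, so it would need its own knockout check.

Here, though, the tubules vanish in the knockout. Our antibody already reaches endogenous APT1, and hot SDS would only risk losing cells and soluble protein. I also have no reason to chase Golgi or plasma membrane staining, which seems to be a product of fluorescent fusions.

I will keep the existing protocol and include knockout coverslips in each replicate. I will hold acquisition settings constant, segment on TOM20, subtract the matching knockout background and compare mean APT1 intensity between media, treating each independent culture as one replicate.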